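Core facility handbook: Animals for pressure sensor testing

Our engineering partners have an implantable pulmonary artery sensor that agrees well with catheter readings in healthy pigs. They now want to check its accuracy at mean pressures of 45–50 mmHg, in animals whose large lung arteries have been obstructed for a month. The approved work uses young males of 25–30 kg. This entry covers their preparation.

Most people would reach for autologous clot or microspheres. The first dissolves and the second lodges peripherally, usually leaving mean pressure below 40 mmHg. Use long silk by itself.

1. Prepare 15 cm lengths of sterile size 0 silk, because long strands form durable central plugs. A session takes 15–30.
2. Maintain anesthesia with room-air ventilation and normocapnia, so that vascular tone does not skew dosing.
3. Flush strands forcefully, one per 10 mL saline syringe, through a long 6 Fr sheath. Record pressure through a Y-connector to see each response.
4. Embolize left, right and left at weekly intervals to spread the load. Spare the right cranial lobe, which takes the diverted flow.
5. To protect the ventricle, stop above mean pulmonary pressures of 40, 45 and 50 mmHg in successive sessions. Falling output, mean systemic pressure under 60 mmHg or complete occlusion ends a session early.
6. Recatheterize four weeks later to confirm proximal plugs and a pressure around 50 mmHg.

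The supporting evidence is thin and deaths can occur, so run a pilot before promising delivery dates.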